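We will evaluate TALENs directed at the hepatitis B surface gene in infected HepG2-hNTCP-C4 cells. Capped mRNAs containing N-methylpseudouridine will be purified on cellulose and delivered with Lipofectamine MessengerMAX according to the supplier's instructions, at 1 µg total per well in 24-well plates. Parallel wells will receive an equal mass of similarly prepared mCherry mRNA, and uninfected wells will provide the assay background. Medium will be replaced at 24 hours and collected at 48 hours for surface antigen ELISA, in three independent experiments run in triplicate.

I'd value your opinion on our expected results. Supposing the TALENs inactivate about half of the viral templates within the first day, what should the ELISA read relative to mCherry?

Surface antigen output should roughly follow the number of functional templates. Replacing the medium at 24 hours removes antigen secreted before and during editing, so the sample mainly reflects production after half the templates have been inactivated. Existing viral transcripts and antigen already inside the cells will contribute for a while, which will make the fall somewhat smaller than the loss of templates.

Could cell damage lower the reading instead? The mCherry wells receive the same lipid and mass of RNA, so delivery stress is shared and largely cancels in the ratio. The modified nucleoside and cellulose purification, which removes double-stranded RNA, also limit innate immune activation. The TALENs would therefore need to cause substantial additional damage of their own within two days. That is unlikely with transiently expressed nucleases that require two adjacent binding sites to cut efficiently, and a loss of a few percent of the cells would barely alter an effect approaching twofold. The comparison is suitable, and three independent experiments should resolve a change of this size.

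After subtracting the uninfected background, expect the TALEN wells to read a little over half the mCherry value, roughly 50 to 70%, with the lower end reached if the existing transcripts and antigen clear quickly.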